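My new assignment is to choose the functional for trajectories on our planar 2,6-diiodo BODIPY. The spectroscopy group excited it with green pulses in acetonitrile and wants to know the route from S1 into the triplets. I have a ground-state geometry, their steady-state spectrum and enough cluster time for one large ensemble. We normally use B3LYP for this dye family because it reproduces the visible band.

What does the functional have to get right? The visible band only tests ππ* states, and their spin–orbit couplings to each other are a few cm⁻¹. The couplings approaching 1,000 cm⁻¹ involve iodine lone-pair nπ* states, perhaps 2 eV above S1. B3LYP can sink those charge-transfer states by over 1 eV, and halving the gap would roughly quadruple the mixing.

So I will start ADC(2) with ten roots per spin and keep going until I see nπ* states from both iodines, plus the C–I σ* states. Then I will run B3LYP, M06-2X and BHLYP with the same triple-zeta basis and pseudopotential, using my production Tamm–Dancoff setting, and compare states by orbital character.

Anything that badly undershoots those upper states is out, even if the survivor overshoots S1 by 0.4 eV. My ensemble must include them too, which may mean around six excited singlets and ten triplets, though my coupling table decides. I will also check relaxed and bent geometries.

How much this choice changes crossing times is not established, so I will save time for a small run with another functional.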